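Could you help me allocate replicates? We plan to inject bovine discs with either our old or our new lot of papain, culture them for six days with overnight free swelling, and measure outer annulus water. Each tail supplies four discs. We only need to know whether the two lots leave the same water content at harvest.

You are judging one cultured group by another, and a benchmark that drifts can pass its change off as the sample's. Plant biologists meet this when the reductant meant to set a peroxide sensor's minimum oxidises it instead, probably by provoking peroxide production. In some labs, though not all, control annulus swells in culture, so anyone claiming that papain dehydrates it should check against fresh discs.

That error requires a claim about which group moved, however, and you are asking only whether two groups finish alike. Subtract the fresh value from both and their difference is unchanged.

Randomize two discs per tail to each lot. Choose an equivalence margin beforehand, set the number of tails from the variability of the paired differences, and accept the new lot if the confidence interval fits within your margin.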